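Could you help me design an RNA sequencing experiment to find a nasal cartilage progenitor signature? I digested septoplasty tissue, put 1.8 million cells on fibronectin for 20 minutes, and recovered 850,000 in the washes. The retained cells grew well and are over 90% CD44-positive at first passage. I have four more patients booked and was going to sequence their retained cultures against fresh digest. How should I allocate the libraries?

Counts like yours arise because fibronectin can capture around half of fresh septal cells, far more than are progenitors. Culture then raises CD44 with or without selection, so your signature would largely reflect culturing.

Give each patient three libraries: attached, unattached and unsorted, harvested at the same passage. Anticipate similar markers and growth, and no established matrix gain over unsorted cells. Alongside sequencing, test three-dimensional matrix, both collagens I and II, and bone, fat and cartilage formation, as collagen levels and the unattached cells' potential remain unsettled. Other groups' experience is mixed, so verify this pattern in your patients.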